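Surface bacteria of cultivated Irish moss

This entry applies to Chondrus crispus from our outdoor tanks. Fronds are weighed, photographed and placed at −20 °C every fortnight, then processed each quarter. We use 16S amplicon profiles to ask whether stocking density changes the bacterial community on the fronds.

1. Thaw fronds, trim away holdfasts and growing tips, and divide 1.5–5 g evenly. Avoid swabbing or grinding, which spill host chloroplast DNA that competes for reads.
2. Submerge in sterile phosphate-buffered saline with 1% BFR Peroxyvir, shaking at 180 rpm and 25 °C for two hours. Its detergents and enzymes free cells that plain buffer leaves behind. Test substitutes first, because DNA from burst bacteria will not pellet.
3. Spin for 15 minutes at 300 × g and save the liquid, leaving algal fragments behind before lysis.
4. Collect bacteria from that liquid at 10,000 × g for 10 minutes at 4 °C.
5. Extract with GeneJET Genomic. Bead-beating soil kits tend to return more chloroplast reads.
6. Sequence a triplicate pilot with reagent blanks, since few species have been checked and scant DNA magnifies contamination.
7. Divide the desired bacterial reads by one minus the pilot's chloroplast fraction to set depth. Even washed red algae can lose over a third of their reads.
8. Treat every tank identically, as recovery affects apparent abundances.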